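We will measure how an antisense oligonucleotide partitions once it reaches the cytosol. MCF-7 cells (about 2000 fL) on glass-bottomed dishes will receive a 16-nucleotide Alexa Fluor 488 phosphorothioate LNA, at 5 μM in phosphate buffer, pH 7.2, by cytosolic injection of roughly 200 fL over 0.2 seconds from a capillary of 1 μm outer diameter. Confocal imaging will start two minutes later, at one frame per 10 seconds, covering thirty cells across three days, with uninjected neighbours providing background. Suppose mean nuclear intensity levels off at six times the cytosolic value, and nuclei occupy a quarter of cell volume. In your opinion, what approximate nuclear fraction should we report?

I need to weight intensity by volume to get amounts. The nucleus contributes 6 × 0.25 = 1.5 and the cytoplasm contributes 1 × 0.75 = 0.75, giving a nuclear share of two thirds. Could anything in the handling make that misleading?

The injection adds about 10% of the cell's volume quickly, so I wonder about damage to the nuclear envelope. But this oligonucleotide is only around 6 kDa and readily passes through intact pores, so rapid entry needs no tear. A leak alone would also tend to equalise concentrations, whereas sixfold enrichment fits the binding of phosphorothioates to nuclear proteins. Damage would have to alter that binding in most of the thirty cells, which is unlikely with a fine capillary delivering near-neutral phosphate buffer into the cytosol.

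The capillary and tubes could adsorb some of this sticky oligonucleotide. That would lower the nominal cellular concentration of roughly 0.5 μM, but the dose drops out of the fraction unless the loss substantially changes the occupancy of binding sites. Modest losses from a 5 μM stock shouldn't do much.

Then I consider whether the label reports both compartments equally. Alexa Fluor 488 is hydrophilic and insensitive to pH in this range, injection bypasses endosomes, and the backbone should survive this short experiment. Protein binding might change brightness somewhat, but even a true ratio of four or eight would give 57% or 73%. Bringing the fraction down to half would require twofold greater brightness in the nucleus, which I have no reason to expect.

I'd report that approximately two thirds, or about 67%, of the cellular labelled oligonucleotide is nuclear at the plateau after cytosolic injection at this dose, using background-subtracted intensities. That figure includes both bound and free molecules.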